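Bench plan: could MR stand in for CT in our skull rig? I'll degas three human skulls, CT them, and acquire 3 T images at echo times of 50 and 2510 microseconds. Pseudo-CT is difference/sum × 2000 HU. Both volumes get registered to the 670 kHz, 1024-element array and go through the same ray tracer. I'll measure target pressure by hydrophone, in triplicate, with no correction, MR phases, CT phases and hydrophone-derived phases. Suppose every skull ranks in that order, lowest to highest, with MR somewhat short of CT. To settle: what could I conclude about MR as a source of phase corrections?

Your ray tracer was built for CT, where intensity both locates bone and tracks mineral density, and hence sound speed. Your MR ratio instead reports the fraction of rapidly decaying signal. That still locates bone and falls as water-filled porosity rises, so it has the properties you need, at least approximately.

The assumed 2000 HU scale could bias sound speeds. However, a phase error common to all elements costs nothing, and much of the variation between elements comes from thickness, which MR retains. Residual scatter of 30° would cost roughly 13% in pressure. That could explain your gap to CT, but an error large enough to make the correction useless is excluded by MR beating no correction in every skull.

Prepared skulls also have water in place of scalp and much of the marrow. Your 2.46 ms echo spacing puts fat and water nearly in phase at 3 T, which limits that difference, although living heads remain untested.

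You could conclude that MR supplies useful phase corrections in these skulls, recovering part of the lost pressure and performing somewhat below CT with this conversion and ray tracer. It can stand in for CT in your rig if that measured shortfall is acceptable. The gap need not be intrinsic to MR, and a fitted calibration might narrow it.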